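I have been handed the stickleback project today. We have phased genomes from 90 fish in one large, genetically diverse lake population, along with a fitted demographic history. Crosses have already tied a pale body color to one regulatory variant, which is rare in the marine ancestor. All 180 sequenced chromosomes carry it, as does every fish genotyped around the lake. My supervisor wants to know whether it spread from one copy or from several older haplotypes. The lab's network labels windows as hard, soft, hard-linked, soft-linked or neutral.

Do those five labels cover what could have happened here? They assume that the favored allele reached fixation. That becomes a problem when an allele is still spreading, because one common haplotype among diverse others resembles the flank of a finished sweep. A centered hard sweep can then be called linked, and I would need extra classes for partial sweeps and their flanks. Reports of that effect are mixed, so it is something to check by simulation wherever it could apply.

But every chromosome we have examined carries this variant. Its rise is over, and I am only being asked about this locus. Completed sweeps are the right training examples, so I will keep the five classes.

I will simulate about 2,000 regions per class under the lake's history, with a range of times since fixation, and apply our missing-site masks and mispolarization rate. Then I will normalize the statistics across 11 subwindows and train. After checking how well hard and soft separate on held-out simulations, I will classify the region with the variant in the middle subwindow.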